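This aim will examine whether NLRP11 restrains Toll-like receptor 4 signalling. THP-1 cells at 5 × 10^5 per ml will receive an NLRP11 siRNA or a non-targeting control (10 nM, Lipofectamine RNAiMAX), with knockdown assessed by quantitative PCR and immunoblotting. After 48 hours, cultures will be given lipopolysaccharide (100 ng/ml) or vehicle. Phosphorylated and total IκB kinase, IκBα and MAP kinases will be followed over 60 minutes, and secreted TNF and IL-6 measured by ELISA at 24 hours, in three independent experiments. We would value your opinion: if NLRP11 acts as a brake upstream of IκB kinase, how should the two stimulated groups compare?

Lipopolysaccharide signals through TLR4, its adaptors, TRAF6 and TAK1 to activate IκB kinase (IKK). IKK phosphorylates IκBα, whose destruction releases NF-κB to drive cytokine transcription. Removing an upstream brake should increase the signal along this route, provided NLRP11 protein has fallen by 48 hours, which the planned immunoblot will establish.

The siRNA could also silence another regulator or trigger innate RNA sensing. To mislead, either effect would have to rival that of losing NLRP11. At 10 nM, with a matched transfection control and two days before stimulation, substantial differential priming is unlikely, and the vehicle groups would reveal overt activation. Sequence-specific effects are not covered by the non-targeting control, so a second siRNA would strengthen attribution, but they give no reason to predict a different direction.

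Along the way to the readout, phosphorylated IκBα is rapidly lost to the proteasome. Stronger signalling can therefore produce a weaker phospho-IκBα band at some times, and resynthesis can restore total IκBα by about 60 minutes. Following total protein and phospho-IKK across the time course resolves this ambiguity.

Secreted TNF peaks within hours and is partly consumed or degraded before collection, while IL-6 accumulates later and can be modest in undifferentiated THP-1 cells. These effects apply to both groups and may narrow the measurable gap, but are unlikely to erase or reverse it.

If the hypothesis is correct, stimulated knockdown cells should show stronger or more sustained IKK phosphorylation, more phosphorylation of IκBα relative to its total, faster or deeper IκBα loss, and more TNF and IL-6 at 24 hours than stimulated controls. Total IKK and MAP kinase levels should remain similar. Phosphorylation of p38 and JNK should also rise if NLRP11 acts at or above the shared TRAF6–TAK1 step, and ERK phosphorylation is likely to rise as well.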